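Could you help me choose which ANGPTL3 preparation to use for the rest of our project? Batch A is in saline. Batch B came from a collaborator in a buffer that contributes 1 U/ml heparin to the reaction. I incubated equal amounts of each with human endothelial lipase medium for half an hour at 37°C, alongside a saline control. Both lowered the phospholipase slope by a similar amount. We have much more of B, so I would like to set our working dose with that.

Hold off on choosing B, because its buffer alone could explain the drop. That much heparin can shorten the soluble enzyme's half-life by roughly 40% while blocking ANGPTL3, so against saline, faster decay passes for potency.

Incubate the enzyme with saline, A, B's buffer alone, and B. Sample at 0, 5, 10, 20, 30 and 60 minutes. For each batch, calculate inhibition as 1 − (activity with batch / activity with its own buffer at that time). If B tracks its buffer, its potency remains unknown. Obtain it without heparin before comparing batches or setting a dose.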